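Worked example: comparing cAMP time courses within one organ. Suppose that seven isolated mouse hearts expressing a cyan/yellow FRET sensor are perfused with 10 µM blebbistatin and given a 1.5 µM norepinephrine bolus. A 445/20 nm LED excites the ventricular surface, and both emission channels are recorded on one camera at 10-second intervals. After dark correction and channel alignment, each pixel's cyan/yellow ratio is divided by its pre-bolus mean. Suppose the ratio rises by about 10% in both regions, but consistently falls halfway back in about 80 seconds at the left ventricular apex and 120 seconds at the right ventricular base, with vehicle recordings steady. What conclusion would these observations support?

A curved ventricle is lit unevenly, so we should first ask whether the apex and base could differ for purely optical reasons. Excitation intensity at a given pixel multiplies both cyan and yellow emission, and so cancels in their ratio. Any fixed difference in how the two colours are collected then cancels when that pixel is divided by its own baseline. Dim regions will be noisier, but a constant scaling factor cannot change the time taken to fall halfway back.

For lighting to create this result, its effect would have to change during the recording, for example through movement or faster bleaching in brighter regions. Blebbistatin suppresses contraction, and the steady vehicle recordings argue against appreciable drift from either cause. Uneven illumination is therefore not a credible explanation.

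The difference itself is about 40 seconds, or four sampling intervals, and it recurs across seven hearts, each serving as its own comparison. Both regions rise by about 10%, so the slower recovery is not simply a matter of starting from a larger signal.

The observations support a real regional difference in cAMP kinetics. After similar peak responses to norepinephrine, the cAMP signal declines faster at the left ventricular apex, reaching half recovery in about two-thirds of the time needed at the right ventricular base. Whether this arises from faster cAMP breakdown or faster local removal of norepinephrine is a question for a subsequent experiment.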